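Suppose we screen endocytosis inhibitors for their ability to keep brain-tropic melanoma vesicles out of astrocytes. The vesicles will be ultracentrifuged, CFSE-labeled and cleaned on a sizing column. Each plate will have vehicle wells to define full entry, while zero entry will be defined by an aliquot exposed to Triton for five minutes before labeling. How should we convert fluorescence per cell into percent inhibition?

Cell fluorescence includes background plus whatever labeled material survives processing and binds. With vehicle signal V, inhibitor signal I and Triton signal T, inhibition is 100 × (V − I)/(V − T), provided T is background alone. For briefly treated 231-Br vesicles, T is not clearly below V. If melanoma vesicles behave likewise, the denominator collapses.

Therefore, compare mock and Triton eluates by counting, fluorescence and electron microscopy, and image equal volumes in replicate. Harsher, longer lysis might lower T; remeasure it. Unless T matches dye alone, substitute the dye-only value and score inhibition of "cell-associated CFSE-labeled material."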